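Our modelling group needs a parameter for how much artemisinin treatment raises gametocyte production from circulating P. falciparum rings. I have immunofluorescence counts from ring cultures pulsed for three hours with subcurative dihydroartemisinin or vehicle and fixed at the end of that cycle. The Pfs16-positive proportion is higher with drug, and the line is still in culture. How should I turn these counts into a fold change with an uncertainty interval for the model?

Estimate the parameter from morphologically recognisable gametocytes, and hold back the Pfs16 ratio for now. When rings meet dihydroartemisinin, the stained proportion can increase within that cycle although developing gametocytes do not detectably increase. Your model would treat every additional positive cell as a new gametocyte, and could predict an effect where there is none. An interval around the staining ratio would not capture that error.

Collect the input as follows.

1. Confirm in a parallel culture, left free to multiply, that most parasites survive your dose. Heavy killing makes conversion rates unreliable.
2. Pulse fresh rings alongside vehicle controls on day 0. After washing, maintain them in N-acetylglucosamine so that asexual parasites cannot multiply.
3. On day 1, before any schizonts burst, determine total parasitaemia in each arm.
4. For a matched Pfs16 measurement, hold a separate aliquot with ML10 and stain at about 48 hours after invasion.
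5. On day 4, around 96 hours after invasion, count D-shaped and elongated gametocytes per red cell by Giemsa. Reject ambiguous round cells.
6. Compute conversion (%) = 100 × day-4 gametocytaemia / day-1 parasitaemia.
7. Recount both arms later to catch delayed development. If you have a gexp02 reporter, use it to help distinguish failure to convert from death after conversion.

For each independent experiment, divide treated conversion by control conversion. Calculate the mean and confidence interval of the log ratios, then back-transform. Send the modellers the gametocytaemias as well, because a smaller denominator alone can lift the rate.

If only Pfs16 rises, tell them that extra same-cycle conversion has not been demonstrated. Do not try to rescue the old counts with a correction factor, since the evidence for this mismatch is sparse and its usual size is unknown. Other parasite stages and conversion in the following cycle need their own parameters.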